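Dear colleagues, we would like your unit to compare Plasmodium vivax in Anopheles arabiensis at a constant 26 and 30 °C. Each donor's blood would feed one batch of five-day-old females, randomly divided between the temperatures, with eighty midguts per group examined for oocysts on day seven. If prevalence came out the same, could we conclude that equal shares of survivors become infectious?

Variation between donors is the usual concern, but dividing each fed batch at random takes care of it.

What troubles us is that the observation ends before the process does. A stress can spare the visible beginnings of something while blocking its completion, and counting beginnings then overstates the yield. Even without stress, Bacillus spores that carry a plasmid's resistance gene often lack its fluorescent label. The cause isn't established, but carrying the gene is only the first requirement.

Likewise, an oocyst still has to deliver sporozoites to the salivary glands. Equal prevalence would show equal establishment, but could conceal a large deficit in the warmer group, which you would misreport as heat tolerance.

This happens with P. falciparum in laboratory A. gambiae, where heat damage continues after oocysts appear. Conversion to gland infection is almost complete at moderate temperatures, then crashes beyond 28 °C to a loosely known 14% at 30 °C. Your species may differ, so please don't borrow that number. Let us keep enough mosquitoes to dissect about forty per group daily until gland prevalence stops climbing. If heat causes failure, we should see a lower plateau, whereas delay alone should give the same plateau later. We would then divide each plateau by its oocyst prevalence, and report conversion for each temperature separately from establishment and timing.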